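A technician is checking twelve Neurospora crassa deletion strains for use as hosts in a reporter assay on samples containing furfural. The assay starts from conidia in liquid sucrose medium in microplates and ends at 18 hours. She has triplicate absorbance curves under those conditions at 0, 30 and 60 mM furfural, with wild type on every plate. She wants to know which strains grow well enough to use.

**1. The usual approach is to judge strains by optical density. What is its weakness?**

It can pass a strain that is plainly furfural-sensitive on agar, possibly because early readings say little about sustained hyphal extension. The frequency of such misses is unknown. When the aim is to find tolerance genes or predict colony growth, every strain needs both formats, including a strong dose.

**2. Does that weakness affect her choice?**

No. Her assay ends after 18 hours in liquid, so her curves already cover the growth she needs, in the right medium. A defect that emerges after days on agar would not change her decision. She can go ahead with the microplate data.

**3. How should she select the hosts?**

She should subtract matched blanks and starting absorbance. At each dose, lag delay is the treated time to detectable growth minus the untreated time, and inhibition is 1 − treated/untreated absorbance at 18 hours. She can accept strains that grow adequately untreated and do no worse than the wild-type replicate range on both measures.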